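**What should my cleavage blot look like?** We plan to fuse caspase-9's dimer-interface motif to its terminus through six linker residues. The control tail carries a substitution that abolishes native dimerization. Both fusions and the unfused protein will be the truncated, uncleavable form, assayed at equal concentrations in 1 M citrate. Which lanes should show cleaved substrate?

**Best answer.** Many people would question the tail's reach, but six linker residues suffice for this enzyme.

A less obvious issue is that your control is a damaged binder tied beside an intact site. If it keeps enough affinity, proximity can make up for the damage. That is probably why the point-mutant tail shuts down full-length uncleavable caspase-9 on apoptosomes in low salt, where a scrambled tail is the safer control.

You are using truncated enzyme in citrate, though, and that combination tolerates the point-mutant tail. Whether salt, truncation or activation method explains this is unresolved, but you match all three.

Run the experiment as planned. Expect cleaved substrate in the unfused and point-mutant lanes, and read its loss in the native-tail lane as a specific block.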